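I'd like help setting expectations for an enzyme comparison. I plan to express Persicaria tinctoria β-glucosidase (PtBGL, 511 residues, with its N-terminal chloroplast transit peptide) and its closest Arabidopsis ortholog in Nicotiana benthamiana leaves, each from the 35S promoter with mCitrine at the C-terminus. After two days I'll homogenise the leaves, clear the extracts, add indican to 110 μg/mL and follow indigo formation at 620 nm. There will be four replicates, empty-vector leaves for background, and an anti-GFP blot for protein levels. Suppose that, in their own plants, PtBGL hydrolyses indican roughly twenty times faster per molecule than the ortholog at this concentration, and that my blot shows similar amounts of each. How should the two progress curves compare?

Absorbance at 620 nm reports hydrolysis indirectly. The enzyme releases indoxyl, which oxidises in air and dimerises to indigo. Indican at 110 μg/mL is about 0.37 mM, enough for at most about 0.19 mM indigo, so there is ample substrate for a strong signal. Oxidation can introduce a lag, and indigo eventually aggregates and settles. These effects can compress the measured difference, but to erase it, oxidation would have to limit even the slow enzyme's reaction. That is unlikely in aerated, suitably diluted extract.

The leaf extract can also contribute signal through chlorophyll, browning, turbidity and its own glucosidases. If neither introduced enzyme worked, both curves would follow the empty-vector curve, with a starting offset and perhaps a slow rise. N. benthamiana is not an indigo plant, and its background would have to rival an overexpressed specialist enzyme to hide the result. It is much more likely to obscure only the ortholog's weak activity.

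A further question is whether equal blot signals mean comparable amounts of working enzyme. Chloroplast import and transit peptide cleavage are well conserved among flowering plants, so PtBGL should mature normally in this host. The C-terminal tag leaves the targeting sequence free and remains after processing, and homogenisation gives both enzymes access to substrate. Intact fusion bands in the cleared extracts are therefore a reasonable basis for comparison.

The PtBGL curve should rise much more steeply, possibly after a short lag, turning the extract blue and levelling off earlier. The ortholog should rise slowly and may stay close to the empty-vector curve. Background-subtracted slopes, taken after any lag and before the curves bend, should differ by roughly twentyfold, or somewhat less if oxidation limits the faster reaction. Late endpoints will understate the difference.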